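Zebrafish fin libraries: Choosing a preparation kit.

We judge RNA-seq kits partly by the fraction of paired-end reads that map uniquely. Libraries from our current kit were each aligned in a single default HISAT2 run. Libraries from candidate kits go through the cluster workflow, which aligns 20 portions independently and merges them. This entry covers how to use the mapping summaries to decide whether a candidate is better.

1. Realign candidate libraries whole before ranking kits. Separate portions learn fewer splice sites, which apparently hides alternative placements and makes some multimapped reads look unique.
2. Calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, because overall alignment rate barely responds. Splitting alone may add 1–2% to the former and remove about a tenth of the latter. These sizes are unconfirmed in zebrafish.
3. Credit a kit only with gains that survive identical alignment, since uniqueness gained by splitting does not show better accuracy.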